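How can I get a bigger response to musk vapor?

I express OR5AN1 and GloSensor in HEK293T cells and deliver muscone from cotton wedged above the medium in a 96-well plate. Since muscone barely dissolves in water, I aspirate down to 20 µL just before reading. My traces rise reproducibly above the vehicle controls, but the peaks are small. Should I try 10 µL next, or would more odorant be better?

Go up to 50 µL before changing the dose. At 20 µL you may be giving away roughly two thirds of your peak, even with a hydrophobic musk. The argument for a short diffusion path assumes that the cells and reporter work equally well under less liquid. Aspirating removes substrate and may dry or osmotically stress the cells, although it is unclear which effect matters.

After loading, leave 50 µL in all wells, position the cotton clear of the surface, and let the plate settle in the reader for 20 minutes. Add 150 µL of 100 µM aqueous odorant to the cotton and read every five seconds for an hour. Put forskolin on the cotton in a few controls. It is nonvolatile, so a response suggests a leak.

The evidence for 50 µL is narrow, and more might be better. You can check in 10 µL steps, going higher while the cotton stays clear. Subtract unstimulated traces of matching volume, express each peak as a percentage of the 50 µL peak, and compare at least three independent runs.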